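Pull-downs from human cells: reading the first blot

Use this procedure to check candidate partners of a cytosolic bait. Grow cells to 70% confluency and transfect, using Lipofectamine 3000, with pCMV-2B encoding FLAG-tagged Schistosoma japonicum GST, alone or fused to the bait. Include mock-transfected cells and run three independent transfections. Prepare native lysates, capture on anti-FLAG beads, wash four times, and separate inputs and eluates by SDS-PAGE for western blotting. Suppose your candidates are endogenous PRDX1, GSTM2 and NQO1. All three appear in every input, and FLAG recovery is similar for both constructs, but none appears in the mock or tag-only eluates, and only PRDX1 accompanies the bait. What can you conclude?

Let's line up what each lane controls for. The mock tells us what sticks to the beads and antibody. The tag-only lane adds expression of a foreign protein, FLAG and GST. With similar FLAG recovery and all three candidates in every input, the main thing left differing in the fusion eluate is the bait.

We should ask whether the GST background really cancels, since these candidates are all redox or detoxification proteins. Schistosome GST is related to the mu class, so we could imagine it pairing with GSTM2 or attracting PRDX1. But to explain our result, the tag would have to recover PRDX1 when fused and none detectably when alone at a similar load. The clean tag-only lane argues against that. We are also capturing on anti-FLAG, so endogenous glutathione-binding proteins have no glutathione resin to ride on.

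The bait does bring its own cysteines and surfaces, which the tag can't control for. PRDX1 is abundant and can form mixed disulfides, including after lysis. Nothing here points to that, and it would affect how and when the association forms without changing its dependence on the bait. If we later want to claim that it exists in intact cells, blocking thiols with N-ethylmaleimide before and during lysis is a useful step.

So we conclude that endogenous PRDX1 specifically co-purifies with the bait under these conditions, and that neither the beads nor FLAG-GST accounts for it. It is a candidate partner worth pursuing, although the blot doesn't distinguish direct binding from a bridged complex. GSTM2 and NQO1 show no detectable association, which leaves open weak or transient contacts that wouldn't survive four washes.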